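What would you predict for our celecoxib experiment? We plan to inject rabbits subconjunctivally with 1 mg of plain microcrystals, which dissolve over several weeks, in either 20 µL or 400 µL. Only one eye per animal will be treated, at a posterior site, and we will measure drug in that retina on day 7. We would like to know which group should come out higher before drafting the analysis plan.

Crossover between differently treated eyes often troubles these designs, but each of your animals receives only one injection.

The more telling detail is that one quantity of solid will be either heaped or widely distributed. Distribution brings it nearer to more of the tissue you want to reach, and also to more of whatever washes it away.

Your 400 µL bleb gains scleral area at the price of meeting more conjunctival vessels and lymphatics. An analysis built solely around its expected superiority could miss a real effect in the other direction.

I would tentatively back 20 µL. For sunitinib pamoate, another slowly dissolving suspension, a small, concentrated injection can leave several times more drug in the retina than the same dose given dilute. Reduced clearance probably explains this, but the cause is unconfirmed and celecoxib may behave differently.

Plan a two-sided comparison of log concentrations, match the excipient masses, and assay what each syringe delivers. Record leakage from the blebs, and make sure that you can quantify the 400 µL group even if it comes out twentyfold lower.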